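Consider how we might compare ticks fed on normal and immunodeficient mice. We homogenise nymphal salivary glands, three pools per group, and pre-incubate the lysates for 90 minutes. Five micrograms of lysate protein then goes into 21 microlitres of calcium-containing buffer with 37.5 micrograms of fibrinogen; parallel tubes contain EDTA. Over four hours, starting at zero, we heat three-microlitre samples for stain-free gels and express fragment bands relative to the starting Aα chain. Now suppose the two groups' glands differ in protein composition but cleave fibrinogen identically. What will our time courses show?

Our time courses will overlap, within the scatter among the three pools. In both groups we should see the Aα chain fade and the same fragments accumulate at the same rate. To the extent that cleavage depends on metalloproteases, EDTA will suppress it equally.

Because the glands differ in composition, we might wonder whether their own proteins could be counted as fragments. Each three-microlitre sample contains about 5.4 micrograms of fibrinogen, of which roughly 2 micrograms is Aα chain, but only 0.7 micrograms of lysate, spread over many proteins. Even one making up 5% of the lysate would contribute about 35 nanograms, roughly 2% of the starting Aα chain by mass. Staining varies with tryptophan content, but such a band would still be faint beside any substantial cleavage product. It would also be present in our zero-time sample, whereas true fragments build up during the incubation. We can therefore read the matching curves as equal fibrinogen-cleaving activity per microgram of gland protein, whichever host the ticks fed on.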